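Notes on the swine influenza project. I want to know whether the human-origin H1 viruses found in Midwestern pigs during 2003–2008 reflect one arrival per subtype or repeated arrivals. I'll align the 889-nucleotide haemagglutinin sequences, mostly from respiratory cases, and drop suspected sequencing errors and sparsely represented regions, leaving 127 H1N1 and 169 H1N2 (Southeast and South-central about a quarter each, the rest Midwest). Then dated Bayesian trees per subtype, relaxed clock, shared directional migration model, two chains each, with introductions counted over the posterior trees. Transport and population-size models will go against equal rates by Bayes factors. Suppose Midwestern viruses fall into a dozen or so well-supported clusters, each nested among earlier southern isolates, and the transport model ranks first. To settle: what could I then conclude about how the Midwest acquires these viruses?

A single arrival per subtype predicts one Midwestern lineage in each tree. A dozen well-supported clusters, each nested among earlier southern isolates, require a different history unless sampling or processing created the pattern.

Uneven sampling is the first candidate, because migration models tend to assign ancestors to the most heavily sampled region. Here that is the Midwest, by about two to one, so the bias would favour Midwestern origins and fewer imports. The supposed result runs against it. Reversing the direction would require older Midwestern ancestors to have been missed repeatedly in the best-sampled region. The imbalance could shift rates and Bayes factors somewhat, but is unlikely to produce both the nesting and the date order.

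Filtering also does more than tidy the data. Removing sparse regions forces every ancestor into one of the three that remain, so an unsampled source or stopover could be labelled southern. That might misassign a few introductions, but they would still be arrivals from outside the Midwest. Likewise, dropping suspect sequences and using 889 nucleotides may lose small clusters or blur branches, but is unlikely to split one lineage into many supported ones. Counting over posterior trees carries the branching uncertainty into the estimate.

Finally, transport could rank first because it captures a general south-to-Midwest asymmetry. With three regions there are only six directional rates, so a correlated predictor could fit similarly. This limits the causal claim, although shipment of live pigs is a direct and plausible mechanism.

The supported conclusion would be that the Midwest acquired these viruses repeatedly during 2003–2008, mainly from the southern regions among those sampled, in a pattern consistent with pig transport. This holds for each subtype whose posterior count excludes one. The dozen or so introductions should be reported with a credible interval and treated as a likely minimum, since many arrivals go unsampled.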